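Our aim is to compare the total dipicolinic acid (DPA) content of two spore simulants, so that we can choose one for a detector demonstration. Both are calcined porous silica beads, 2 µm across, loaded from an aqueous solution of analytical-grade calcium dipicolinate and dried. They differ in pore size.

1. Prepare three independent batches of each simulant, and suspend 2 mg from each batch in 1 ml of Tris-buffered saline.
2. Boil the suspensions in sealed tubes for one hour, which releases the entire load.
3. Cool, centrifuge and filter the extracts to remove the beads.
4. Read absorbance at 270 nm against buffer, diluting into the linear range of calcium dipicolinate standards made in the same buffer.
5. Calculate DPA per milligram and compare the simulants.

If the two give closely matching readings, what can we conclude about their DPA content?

Absorbance at 270 nm is not specific to DPA, so I first want to know what else could be in these extracts. With real spores I would worry about proteins and nucleic acids leaking out during boiling, but these beads contain neither. Porous silica can carry residues of the organic template used to make its pores, which might differ between the two materials. Calcination burns those off, however, and the only thing added afterwards is analytical-grade calcium dipicolinate. Tris and saline absorb very little at this wavelength and are covered by the blank.

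An hour of boiling in Tris will probably dissolve some silica, perhaps more from the beads with the greater surface area. Dissolved silicic acid is essentially transparent at 270 nm, so I don't expect that to matter. Suspended beads would scatter light, but particles 2 µm across are readily removed by centrifugation and filtration. The DPA spectrum also depends somewhat on pH and calcium binding, but samples and standards contain the same salt in the same buffer and are read over the same concentration range.

Pore size could mislead me if the extraction were partial, because a heavily loaded bead that releases slowly could then resemble a lightly loaded one that releases quickly. Since the boil releases the entire load, that explanation is ruled out. Sealed tubes prevent evaporation from concentrating the extracts, and dilution into the linear range means that two different loads cannot look alike by saturating the instrument. Three independent batches will show how much the loading varies from one preparation to the next.

I therefore see no hidden reason for different contents to give the same reading, and I would go ahead as written. If the dilution-corrected readings match closely, I would conclude with confidence that the two simulants contain about the same total DPA per milligram, to within the variation among batches.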